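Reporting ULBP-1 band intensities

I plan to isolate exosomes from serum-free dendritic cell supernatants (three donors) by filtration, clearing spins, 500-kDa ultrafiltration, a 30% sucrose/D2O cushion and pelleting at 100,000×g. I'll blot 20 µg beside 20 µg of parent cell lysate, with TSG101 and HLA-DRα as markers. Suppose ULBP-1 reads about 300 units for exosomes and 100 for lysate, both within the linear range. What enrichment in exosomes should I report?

With equal protein loaded and both bands in the linear range, the enrichment is 300/100, or about threefold.

That would mislead if much of the ULBP-1 came from aggregates or cell fragments collected with the exosomes. Your preparation makes this unlikely. Filtration and clearing spins remove cells and larger debris, ultrafiltration removes most soluble protein, and the sucrose/D2O cushion holds vesicles while denser aggregates tend to sink through. Serum-free culture also avoids serum particles. Some carryover will remain, but a contaminant making up, say, 5% of the protein would need to be roughly 40 times richer in ULBP-1 than the lysate to supply the extra 200 units. Nothing here suggests that, and TSG101 and HLA-DRα will check that you recovered the expected vesicle fraction.

The straightforward reading holds. Report ULBP-1 as approximately threefold enriched in the exosome preparation relative to parent cell lysate, per microgram of total protein. Calculate the ratio separately for each donor from background-subtracted bands, and give all three values with their mean.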